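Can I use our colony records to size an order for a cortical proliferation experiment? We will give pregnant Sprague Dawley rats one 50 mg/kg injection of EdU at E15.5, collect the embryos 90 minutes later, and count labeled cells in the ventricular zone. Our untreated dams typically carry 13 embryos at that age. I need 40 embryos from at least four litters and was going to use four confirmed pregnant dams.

Yes, four is reasonable. Untreated averages can mislead when rats receive more than about 25 mg/kg of EdU and then carry to term, because damage over later cell divisions can reduce the litter. For that design, you would use 10 to 25 mg/kg, which still labels neurons well.

You are collecting after 90 minutes, which leaves essentially no time for such losses to develop. Keep your 50 mg/kg and use your usual embryo count. Four dams should provide about 52 embryos, giving you a margin for ordinary variation between pregnancies.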